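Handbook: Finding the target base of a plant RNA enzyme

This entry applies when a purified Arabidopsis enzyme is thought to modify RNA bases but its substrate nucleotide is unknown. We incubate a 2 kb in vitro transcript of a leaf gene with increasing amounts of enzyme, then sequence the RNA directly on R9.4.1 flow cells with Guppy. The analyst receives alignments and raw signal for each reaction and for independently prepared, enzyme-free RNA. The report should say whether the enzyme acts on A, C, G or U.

A quick tally of mismatches by reference base could report a cytidine enzyme as a uridine enzyme. U is the most error-prone base in this system, and it can collect most of the added errors even when C carries the modification. Subtracting the control tally leaves that excess in place. A tally can also miss adenosine methylation, which barely moves pooled rates.

1. Process several independent enzyme-free preparations alongside the reactions. Even unmodified RNA has roughly one base in ten miscalled.
2. Compute mismatches / (matches + mismatches) for every position in every sample. This keeps strongly affected sites from being averaged away.
3. Subtract each position's mean control rate from its treated rate. This is the essential correction, since it separates sites that changed from sites that always read badly.
4. Set minimum coverage and a noise threshold from the disagreement between controls, because poorly covered sites reach extremes by chance.
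5. Sort the corrected values and count bases in the top and bottom 5%, about 100 positions each. Nominate the base enriched at the top over both the bottom and the full transcript, so that mere abundance cannot decide the result.
6. Repeat with other cutoffs and with one control against another. A credible enrichment persists in the first test and disappears in the second.
7. Seek corroboration in indel rates and in dwell times for five-base windows centered on the nominee. Judge effect sizes, since trivial shifts can have tiny P-values. An unchanged raw current does not exclude modification.

Report a probable parent base, and use pooled curves only to show dependence on enzyme dose. The ranking cannot distinguish cytidine modifications or call single molecules, and it is unreliable for 2′-O-methylation. Its support comes from limited work on synthetic RNA, so check it with known modified versions of the leaf transcript.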